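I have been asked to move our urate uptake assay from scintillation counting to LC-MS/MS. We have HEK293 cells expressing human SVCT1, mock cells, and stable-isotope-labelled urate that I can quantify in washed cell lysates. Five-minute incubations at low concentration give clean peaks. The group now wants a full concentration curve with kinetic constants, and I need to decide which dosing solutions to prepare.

My first constraint is solubility. I need millimolar urate to see curvature, and a better detector cannot make that dissolve at neutral pH. At pH 10 I can reach 1.5 mM.

Will I lose the transport? My instinct is to halve it, since urate's second pKa is around 10, and then take off more for unhappy cells. But that treats monoanion dependence and a neutral optimum as facts. In a five-minute exposure, SVCT1 actually moves urate at about its usual rate at pH 10, and changing the detector will not alter that. I will plan on roughly 100%. The mechanism is unknown, so I cannot claim that the dianion is carried, and the evidence is slim enough to need my own check.

I will start with 10 µM labelled urate in Krebs–Ringer at pH 7.4 and pH 10, keeping sodium equal. The alkaline version gets 20 mM CAPS, while the neutral one keeps its usual buffer. A time course will tell me whether five minutes is linear.

Calibrated amounts replace counts, so clearance is pmol per milligram of protein per minute divided by pmol per microlitre of medium. I will subtract each buffer's mock clearance and put a confidence interval on the ratio between buffers.

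A ratio around one, with intact monolayers, clears me to run the alkaline series. A substantial change sends me back to reporting neutral clearance wherever urate dissolves.

For the series, I will multiply clearance by concentration and fit v = Vmax × S/(Km + S), flagging Km as poorly constrained if it approaches my highest dose. These will be pH 10 constants, as an unchanged Vmax/Km could hide shifts in both. Inhibitor work stays at pH 7.4, where I will also test whether urate blocks ascorbate uptake more strongly than my fitted Km predicts.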